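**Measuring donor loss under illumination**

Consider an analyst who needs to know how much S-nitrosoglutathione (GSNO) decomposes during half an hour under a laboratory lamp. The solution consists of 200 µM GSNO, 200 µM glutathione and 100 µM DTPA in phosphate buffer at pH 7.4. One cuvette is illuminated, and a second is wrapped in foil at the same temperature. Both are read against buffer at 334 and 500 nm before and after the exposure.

A hasty result would attribute all the loss to light, overlooking any decay in the dark. The endpoint itself is sound. Late readings mislead when thiol and roughly 10 µM selenite or more generate products that raise A334 again despite A500 subtraction, so that extent must come from spectra and the time-course minimum. This solution contains no selenite, and the usual calculation applies. Take A = A334 − A500, compute (A_start − A_end)/A_start for each cuvette, and report both fractions. Their difference estimates the additional loss caused by the lamp.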